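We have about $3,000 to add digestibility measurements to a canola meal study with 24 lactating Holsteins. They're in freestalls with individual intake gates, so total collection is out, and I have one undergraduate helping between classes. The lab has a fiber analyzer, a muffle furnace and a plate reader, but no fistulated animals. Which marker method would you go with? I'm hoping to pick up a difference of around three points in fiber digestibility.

I'd use uNDF240 and send it to a commercial lab. It needs no dosing, and outsourcing solves your lack of rumen fluid.

Collect eight fecal grabs per cow over three days, nine hours apart, covering the nights yourself. Fecal uNDF240 cycles daily, so sampling only when your student is free could bias digestibility by roughly one to three points. Dry at 55°C, grind to 1 mm and composite equal dry weights by cow and period. Composite each diet and its refusals separately, since canola meal brings considerable indigestible fiber. Have the lab measure aNDFom on the same samples, so the methods match.

Use a crossover with 21 to 28 day periods if you can. Assuming a between-cow SD of 2.5 to 3 points, twelve cows per treatment detects only about 3 to 3.5 points with 80% power, while a crossover should comfortably detect three. That means about 60 samples including feeds and refusals, so get a quote below $45 each and dry and grind them yourselves. Submit everything together and keep backups.

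If that's too expensive, acid-insoluble ash is cheap with your furnace, but it is unreliable with sand bedding, soil contamination or dietary levels below about 0.75%. In that case, titanium dioxide at 10 to 15 g per cow daily works with your plate reader, though it requires twice-daily dosing, a week's lead-in and hot acid digestion.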